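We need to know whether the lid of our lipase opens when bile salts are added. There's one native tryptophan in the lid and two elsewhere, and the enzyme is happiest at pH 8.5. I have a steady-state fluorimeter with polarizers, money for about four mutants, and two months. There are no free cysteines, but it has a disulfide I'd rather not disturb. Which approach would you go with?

I'd keep the native lid tryptophan and change the other two to phenylalanine, then follow its emission and acrylamide accessibility as you add bile salt. That gives you a reporter in the right place without labelling or endangering the disulfide.

Order that double mutant together with a second in which only the lid tryptophan becomes phenylalanine, to show whether the rest of the protein responds. Make the third tryptophan-free, because some protein tyrosines ionise by pH 8.5, and tyrosinate absorbs at 295 nm and emits at 340 to 345 nm like a partly exposed tryptophan. Hold the fourth in reserve, for tyrosine substitutions if the double folds badly or for a second reporter position on the lid. Allow three weeks to make them, and confirm that activity and its bile salt dependence resemble wild type.

Use about 2 µM protein at pH 8.5 and 25 °C, exciting at 295 nm and scanning from 310 to 420 nm. Titrate the bile salt from well below to above its critical micelle concentration, roughly 0.1 to 10 mM for taurodeoxycholate. Subtract a blank at every concentration, because bile salts often carry fluorescent impurities. Run the tryptophan-free variant identically. If it emits appreciably, try a lower pH where bile salt still activates, or subtract its spectrum as an approximate correction. Putting 7-azatryptophan in the lid and exciting at 310 nm would isolate the site, but would stretch your two months. Then compare quenching by 0 to 0.25 M acrylamide at zero, submicellar and micellar concentrations, correcting for dilution and acrylamide absorbance.

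The main trap is that bile salt binding beside the tryptophan can change its signal without moving the lid, and an opened lid may bury itself in a micelle. The shift could therefore go either way. Look for a change that tracks activation, and compare it with enzyme treated with a covalent inhibitor, such as a long-chain phosphonate, which traps many lipases open. Anisotropy is a cheap extra, but it also responds to micelle binding and lifetime changes.

If the result is ambiguous, send wild type for hydrogen-deuterium exchange mass spectrometry, or try limited proteolysis with a control for bile salt effects on the protease. A bimane label quenched by the lid tryptophan would report movement more directly, but it needs a new cysteine, which risks disulfide scrambling at pH 8.5, so I'd leave that until last.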